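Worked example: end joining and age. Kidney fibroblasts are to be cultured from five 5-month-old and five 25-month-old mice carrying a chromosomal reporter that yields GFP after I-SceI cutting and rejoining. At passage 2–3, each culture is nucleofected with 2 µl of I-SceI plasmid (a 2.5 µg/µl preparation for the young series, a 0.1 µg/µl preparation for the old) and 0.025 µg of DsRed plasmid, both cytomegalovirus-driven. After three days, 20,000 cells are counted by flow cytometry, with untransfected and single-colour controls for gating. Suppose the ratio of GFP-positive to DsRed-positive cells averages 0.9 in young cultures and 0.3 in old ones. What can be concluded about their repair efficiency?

A green cell is the end of a chain: plasmid enters, I-SceI is made, the reporter is cut, and the ends rejoin in a way that restores GFP. Your ratio compares repair only if the earlier steps are matched, and they already differ at the pipette. Two microlitres delivers 5 µg of I-SceI plasmid to the young cultures but only 0.2 µg to the old ones, a 25-fold difference that coincides exactly with age.

DsRed cannot correct for this, because it is a separate plasmid given at 0.025 µg in both series. It tracks delivery and expression, so it would partly compensate if old cells took up DNA poorly or drove the cytomegalovirus promoter weakly. That makes an intrinsic age difference in expression a lesser worry, but DsRed says nothing about how much nuclease plasmid was in the cuvette. An uncut reporter stays dark, just as an unrepaired one does, and your gating controls cannot tell them apart.

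Could the dose be irrelevant? Cutting would have to be nearly saturated at 0.2 µg, which is unlikely for transient I-SceI expression acting on a chromosomal site. The response need not be proportional, and a 25-fold drop in plasmid could easily give a threefold drop in GFP-positive cells. The different total DNA loads may also change survival and DsRed delivery, so you cannot rescue the result by dividing by dose.

You therefore can't conclude anything about repair efficiency with age from 0.9 versus 0.3. Fewer breaks in the old cultures could explain the entire gap. Repeat with the same mass and volume of one I-SceI preparation in both groups, for example 5 µg, and check that I-SceI protein is comparable early after nucleofection. Running young cells at both 0.2 and 5 µg would show how much of the original difference comes from dose alone.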